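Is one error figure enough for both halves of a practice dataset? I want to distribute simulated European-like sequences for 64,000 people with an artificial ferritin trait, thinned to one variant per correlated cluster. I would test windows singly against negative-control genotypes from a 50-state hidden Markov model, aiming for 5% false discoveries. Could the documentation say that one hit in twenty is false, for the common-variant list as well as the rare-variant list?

Best answer: That would understate the errors in both lists. In this kind of simulation, those controls, or knockoffs, run above the target under single-window testing. Replace them with five sets of sequential regression knockoffs, which stay within it.

Thin at |r| > 0.75. Predict each variant in turn from at most 40 of its most correlated neighbours (within 100 kb, |r| > 0.05) and their existing knockoffs, then add shuffled residuals, creating the five sets jointly. Give every version of a window the score −log10(p), adjusted for the top 10 ancestry principal components. Its margin is the best score minus the median of the remainder. Accept real winners at the lowest margin cutoff where (1 + knockoff wins)/(5 × max(1, real wins)) ≤ 0.05.

Then simulate a few hundred traits on a typical 200 kb of your sequences, with effects large enough to produce hits. For each list, average the share of hits containing no causal variant, treating empty runs as zero. Document 5% if both meet it within simulation error, and the measured rates otherwise.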